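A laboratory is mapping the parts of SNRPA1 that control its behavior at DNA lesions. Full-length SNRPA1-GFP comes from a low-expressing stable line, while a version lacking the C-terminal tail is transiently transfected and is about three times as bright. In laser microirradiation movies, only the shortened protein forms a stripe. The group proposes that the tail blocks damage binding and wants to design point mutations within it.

**1. Do these movies justify making the mutations?**

They do not yet. Below saturation, accumulation reflects the number of sites, the affinity for them and the fraction of protein that is free. Scarce full-length protein may be mostly engaged in splicing, whereas tripling expression can create an excess. The intact protein might form the same stripe at that level.

**2. Which comparison should come first?**

Image both constructs at low and high expression, matching nuclei by their brightness before damage. At the low level, also compare vehicle, 50 μM DRB and 100 nM spliceostatin A, each given for an hour. After background subtraction, normalize track and nucleus to their starting values and divide the first by the second. Expect the full-length ratio to rise above one with higher expression or either inhibitor.

**3. Would a remaining difference prove that the tail blocks binding?**

No, because a truncation that assembles poorly into splicing complexes would also be more available. Faster recovery after photobleaching undamaged nuclei would support that alternative. The check matters because the availability model itself rests on limited, indirect evidence.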